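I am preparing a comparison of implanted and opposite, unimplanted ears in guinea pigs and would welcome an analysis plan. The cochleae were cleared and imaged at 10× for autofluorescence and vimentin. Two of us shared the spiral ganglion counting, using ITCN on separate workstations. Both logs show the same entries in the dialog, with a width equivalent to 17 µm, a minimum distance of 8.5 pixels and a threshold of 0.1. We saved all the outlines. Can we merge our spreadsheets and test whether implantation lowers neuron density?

Yes, you can merge them and run a paired comparison. Separate ITCN installations cause trouble when one is the UC Santa Barbara version set to 0.1 and the other is the ImageJ website version, which reportedly cannot be changed from 0.0 and gives counts some 60% too high. Your logs show that you both entered 0.1, so that mismatch is absent. Do not apply the 0.63 multiplier meant for data collected at 0.0.

I would proceed as follows.

1. Combine the sheets, keeping columns for animal, side, turn, section and operator.
2. Retain about five mid-modiolar sections through Rosenthal's canal per region. Drop any shadowed by the electrode, since hidden neurons would look like loss caused by implantation.
3. Carry out the usual validation. Give a selection of saved outlines from all turns and both sides to someone who has not seen your numbers, and divide their hand total by the ITCN total. Expect a value close to 1. Experience with these settings is limited, so your own ratio is the best guide, and you will need it separately for each turn if you make regional claims.
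4. Convert every count to a density using 10,000 × count / area in µm², and average by region and by ear. Your unimplanted side should be somewhere around 20 neurons per 10,000 µm².
5. Subtract the unimplanted value from the implanted value for each animal. Report the mean difference and its confidence interval, with a paired t-test if the differences are reasonably normal. Your sample size is the number of animals, because sections from one ear are not independent.
6. In the manuscript, give the download source, the size settings and the threshold of 0.1, and say that the counts needed no conversion between versions.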